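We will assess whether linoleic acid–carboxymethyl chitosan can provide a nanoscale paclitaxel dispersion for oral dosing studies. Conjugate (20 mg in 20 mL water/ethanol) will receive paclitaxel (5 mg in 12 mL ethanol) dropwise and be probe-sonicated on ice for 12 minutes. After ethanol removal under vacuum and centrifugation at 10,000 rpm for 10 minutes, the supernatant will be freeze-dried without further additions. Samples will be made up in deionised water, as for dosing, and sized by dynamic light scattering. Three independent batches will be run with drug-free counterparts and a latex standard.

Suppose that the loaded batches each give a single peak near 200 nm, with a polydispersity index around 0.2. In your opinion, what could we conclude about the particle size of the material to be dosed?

The step most likely to alter particle size is freeze-drying without a cryoprotectant, which can fuse or aggregate polymer micelles. That would matter if the fresh dispersion were sized and the dried product dosed. Here, however, sizing follows drying and reconstitution in the dosing vehicle, so any such change is already included in the result. Whether the particles were smaller beforehand does not affect the question asked.

Light scattering is strongly weighted towards large particles, so a substantial population of suspended aggregates should appear as a second peak or a high polydispersity index. A single peak with an index around 0.2 indicates a moderately narrow distribution. Agreement across three independent batches supports reproducibility, the latex standard checks the instrument, and the drug-free batches show how much loading changes the size.

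We could conclude that the material, as reconstituted for dosing, is a reproducible nanoscale dispersion with an intensity-weighted hydrodynamic diameter of about 200 nm. In terms of particle size, it is suitable for the oral studies.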